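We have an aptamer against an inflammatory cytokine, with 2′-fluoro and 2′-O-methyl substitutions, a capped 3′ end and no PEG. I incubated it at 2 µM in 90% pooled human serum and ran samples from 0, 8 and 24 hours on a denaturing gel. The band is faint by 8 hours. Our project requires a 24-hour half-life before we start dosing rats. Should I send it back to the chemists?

Hold off on redesigning. Nuclease activity varies so much among human sera that one aptamer's half-life can shift more than tenfold. An aggressive pool could fail even an approved drug's oligonucleotide, so you need several sera and a proven molecule run beside yours.

1. Obtain at least three independent human sera without heat inactivation, and keep them separate. Include rat serum, but do not assume it predicts human results.

2. Order a clinically validated benchmark of similar chemistry. Pegaptanib's oligonucleotide, capped and without PEG, suits your candidate.

3. Rank the sera by how quickly they degrade the benchmark. Freeze aliquots of the most reactive for later comparisons.

4. Incubate both molecules in parallel in every serum at 37 °C, each at 2 µM in 90% serum. Sample at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. For time zero, quench the serum before adding aptamer. Adjust the times until several bracket each half-life.

5. Measure the full-length fraction by denaturing PAGE, fit exp(−kt), and take 0.693/k as the half-life. If over half remains at the end, report a lower bound.

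6. Divide your half-life by the benchmark's, reporting each serum separately. If neither decays, find a more reactive serum.

7. Proceed if yours matches or beats the benchmark in reactive serum and lasts long enough for your purpose in ordinary sera. Redesign if it is reproducibly worse. Repeat close calls independently, and confirm that surviving material binds the cytokine.

The schedule and decision rule are working guides based on little evidence, and how common reactive sera are is unknown. Pegaptanib is injected into the eye, so beating it does not establish systemic suitability. Circulation time also depends on renal clearance and must be measured in vivo. Do not count on PEG to cure nuclease sensitivity, and if you switch to local delivery, test the relevant fluid.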